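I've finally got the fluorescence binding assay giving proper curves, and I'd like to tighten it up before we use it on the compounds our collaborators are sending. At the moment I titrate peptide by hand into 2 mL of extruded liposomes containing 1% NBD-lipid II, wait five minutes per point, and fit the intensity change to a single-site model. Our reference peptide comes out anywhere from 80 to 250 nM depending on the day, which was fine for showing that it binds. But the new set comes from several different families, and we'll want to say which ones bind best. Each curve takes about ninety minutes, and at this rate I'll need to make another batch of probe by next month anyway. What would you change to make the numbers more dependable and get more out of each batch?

I'd move to a plate assay and rank by competition with unlabelled lipid II, because NBD can affect each family's binding differently. On the usual stem lysine, it may penalise compounds that engage the pentapeptide. Check that the reference peptide equilibrates between labelled and unlabelled liposomes, then fit both affinities together. Use SPR or ITC for compounds giving no signal.

Twelve separate 80 µL wells in a black, nonbinding half-area plate use half your current material. Read at 25 °C after 20 and 40 minutes to confirm equilibrium, including blanks and the reference every time.

Your scatter probably reflects varying accessible lipid II or peptide loss, so phosphate-assay each preparation and use quantified, single-use peptide aliquots. Keep accessible lipid II below the Kd or use a quadratic fit, and compare three independent preparations.

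When you make the next batch, leave some unlabelled. NBD at the tail's far end would free the stem, but check on a small scale that binding still changes its intensity.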